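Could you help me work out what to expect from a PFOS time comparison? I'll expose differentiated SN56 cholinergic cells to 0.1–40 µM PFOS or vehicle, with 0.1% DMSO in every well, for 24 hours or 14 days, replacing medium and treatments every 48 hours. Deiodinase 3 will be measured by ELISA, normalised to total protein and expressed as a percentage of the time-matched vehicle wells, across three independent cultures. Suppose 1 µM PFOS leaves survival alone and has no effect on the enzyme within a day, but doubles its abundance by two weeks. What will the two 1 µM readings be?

The ELISA measures how much deiodinase 3 protein is in each lysate, and dividing by total protein corrects for the amount of cell material. Expressing that value as a percentage of the time-matched vehicle then sets the control to 100% separately at each time point. Any drift in the enzyme due to culture age, continued differentiation or repeated feeding is built into that reference.

Two weeks in DMSO might make you wonder whether the solvent contributes. However, 0.1% is a low, usually well-tolerated concentration, and replacing the medium renews it without making it accumulate. The PFOS and vehicle wells also receive the same amount for the same time, so even if it shifted baseline deiodinase 3 or survival a little, both would share the shift. To distort the comparison it would have to change the response to PFOS substantially, and there is no good reason to expect that at this dose.

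**The 1 µM readings should therefore be about 100% of vehicle at 24 hours and about 200% at 14 days.** The second is a 100% increase over its own control. For illustration, if vehicle wells drifted from 2 to 3 ng of enzyme per mg of protein over the fortnight, the PFOS wells would read 2 and 6 ng per mg. Your three cultures will scatter around those percentages, and with survival unchanged, the pattern would show a delayed rise in deiodinase 3 abundance.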